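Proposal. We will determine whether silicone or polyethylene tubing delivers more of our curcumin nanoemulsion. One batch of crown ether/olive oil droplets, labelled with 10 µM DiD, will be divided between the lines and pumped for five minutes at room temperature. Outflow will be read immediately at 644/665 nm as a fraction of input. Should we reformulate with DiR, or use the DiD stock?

Review. Your cargo and tracer occupy the same droplets, an arrangement in which the cargo can change the tracer's brightness and so distort apparent amounts. Indeed, curcumin lowers DiD fluorescence in this carrier, for no established reason and despite well-separated spectra, while DiR is little affected. Against a drug-free emulsion, your stock would seem to contain too few droplets, and you would need matched formulations to choose a dye.

To bias a comparison, though, the dimming must differ between its sides. Both of your lines receive the same batch, and each outflow is divided by that batch's input. The loss of brightness appears above and below the division and cancels. Your stock is probably dimmer than it would be without curcumin, but that cannot reorder the tubings. Use the DiD stock as planned.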